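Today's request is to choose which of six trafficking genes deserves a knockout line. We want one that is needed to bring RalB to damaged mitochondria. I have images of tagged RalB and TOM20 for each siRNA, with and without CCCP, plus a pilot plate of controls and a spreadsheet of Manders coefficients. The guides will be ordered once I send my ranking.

Before ranking anything, I need line profiles across mitochondria in every condition. RalB puncta can collect alongside mitochondria without overlapping them, so successful and blocked delivery could have matching Manders values. If the peaks are displaced, I'll rank by loss of the CCCP-induced gain in proximity. After thresholding, each sliding window gets min(m/p, p/m) × (m + p)/(2u), where m, p and u are the TOM20, RalB and union areas. I'll average over windows holding both signals, choosing their size from the pilot plate so that my favorite gene cannot influence it.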